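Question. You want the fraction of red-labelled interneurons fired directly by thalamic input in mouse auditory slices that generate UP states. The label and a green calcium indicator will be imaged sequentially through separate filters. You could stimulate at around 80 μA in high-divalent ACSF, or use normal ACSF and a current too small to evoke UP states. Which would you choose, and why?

Model answer. Bleed-through from the label is of little concern, given the separate acquisition. The important difference is that the second design lets another process decide how hard the cells are tested. Where thresholds differ, an input fitted to the most sensitive component leaves others uncounted. Thus an inhibitor dose calibrated on a sensitive form of the proteasome only partly blocks a less sensitive form, and the targeted subunit's share of activity reads low.

Here the sensitive component appears to be the network. Although the evidence is sparse, auditory UP states often arise at lower currents than short-latency spikes. Avoiding them by weakening the stimulus would therefore drop directly driven interneurons and underestimate the fraction.

I would choose the first design, calibrated for each slice. The current must evoke UP states on consecutive trials in normal ACSF, but none in 4 mM CaCl₂ and 4.2 mM MgCl₂, without phosphate or sulfate. After verifying that the early field potential survives the switch unchanged, I would average at least nine trials in that solution. Since high divalents can also hide some responders, I would report the fraction as specific to those conditions.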